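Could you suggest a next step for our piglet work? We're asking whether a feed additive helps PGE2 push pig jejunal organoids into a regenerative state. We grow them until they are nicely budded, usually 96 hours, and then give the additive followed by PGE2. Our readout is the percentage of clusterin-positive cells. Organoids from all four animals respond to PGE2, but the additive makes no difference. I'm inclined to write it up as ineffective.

First try younger cultures. Mouse intestinal organoids activate YAP for about three days after plating, and an enhancer that relies on this can work from Day 1 but fail from Day 3. PGE2 acts at both ages, so your control cannot rule that out.

Whether pigs behave similarly is uncertain, so map nuclear YAP in untreated wells each day through Day 4. Start the additive while the signal is high, alongside your present schedule, with identical exposure lengths and all four treatment groups at each age. Until then, report only that late addition gave no enhancement.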